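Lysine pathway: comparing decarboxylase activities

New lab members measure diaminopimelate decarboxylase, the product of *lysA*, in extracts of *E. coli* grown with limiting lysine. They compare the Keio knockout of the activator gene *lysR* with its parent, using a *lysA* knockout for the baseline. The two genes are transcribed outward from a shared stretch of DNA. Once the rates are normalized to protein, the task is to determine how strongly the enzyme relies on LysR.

A library mutant's rate reflects everything lost when a cassette replaced the DNA between two homology arms. If that included sequence needed by *lysA*, even perfectly reproducible data can mimic total reliance on LysR. How often library deletions do this is uncertain, so check your own strain.

1. Position the arms on the parent chromosome using the primer records, or sequence both cassette junctions. The strain's name does not specify its endpoints.
2. Look for currently annotated coding sequences, promoters, ribosome binding sites and regulator sites on either strand. Expression can fail even with the reading frame intact.
3. If *lysA* or its controls are affected, record the strain as doubly disrupted. Construct and sequence an internal *lysR* deletion that leaves them whole, since no calculation can separate the two defects.
4. Measure the verified mutant (R), parent (P) and *lysA* knockout (B) together, adding an unrelated knockout to reveal marker effects.
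5. Report (P − R) / (P − B). If background may differ in the regulator mutant, measure it separately in a double knockout.
6. Test rescue with plasmid-borne *lysR*, because the regulator cannot revive a broken target.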